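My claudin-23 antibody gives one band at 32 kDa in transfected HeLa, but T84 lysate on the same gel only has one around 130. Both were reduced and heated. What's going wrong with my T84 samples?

Probably nothing. My best bet is that the 130 kDa band is your claudin-23, which can run at that size in T84 cells even after reduction and heating. Claudins assemble with one another, and some assemblies survive SDS. HeLa cells lack tight junctions and claudin partners, so that lane shows that the antibody recognises claudin-23, but not where the endogenous protein will run. The size would fit a tetramer, though the band's composition is uncertain and it could include other claudins.

The deciding test is CLDN23 knockdown, confirmed by qPCR, with two independent hairpins beside a non-silencing control. T84 cells transfect poorly, so use electroporation or lentiviral shRNA. Match confluence and differentiation, since expression rises as the cells differentiate, and check that junctional staining falls too. A band that fades depends on claudin-23, whereas one that persists despite sustained knockdown is probably cross-reactivity.

The other possibilities are that heating has aggregated the protein, or that the band is unrelated and your claudin-23 is too scarce to see or lost in the pellet when you clear the lysate.

To check these, scrape a well-differentiated T84 monolayer directly into buffer containing 2% SDS and protease inhibitors, then sonicate. Add fresh DTT to 100 mM and split it three ways: 30 minutes at 37°C, 10 minutes at 70°C and 5 minutes at 95°C. Run 30 to 50 µg of each on a gradient gel covering 15 to 250 kDa, beside your old lysate, untransfected HeLa and a twentyfold dilution of transfected HeLa. Leave the membrane uncut, and cover the positive lane for a long exposure.

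If signal moves from 130 to 32 kDa with gentler heating, it was aggregation, so keep that condition. If 32 kDa appears in all the new samples but not the old lysate, extraction was the problem.

If the upper band fades with knockdown, you don't need a monomer. Quantify it as consistent with an SDS-stable oligomer, and report its mass and your sample preparation. If no band fades, check that your T84 stock has reasonable transcript levels, then try a membrane fraction and an antibody against a different epitope.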